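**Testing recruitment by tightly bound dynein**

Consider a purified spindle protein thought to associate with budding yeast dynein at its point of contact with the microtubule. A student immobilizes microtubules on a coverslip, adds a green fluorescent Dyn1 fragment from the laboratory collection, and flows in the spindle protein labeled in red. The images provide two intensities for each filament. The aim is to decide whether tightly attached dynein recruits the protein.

These intensities arise from two linked events: dynein occupies the lattice, and the partner recognizes the conformation it presents. Both can depend on stalk helix alignment, called register, so an unchecked stock fragment may conceal an interaction.

Begin with the residue boundaries. Fused to seryl-tRNA synthetase (SRS), Dyn1 3015–3309 behaves as the weak 89:82 register. Starting four residues later gives 85:82, but full strong binding also requires cross-linking.

Two designs are suitable. The first joins Dyn1 3097–3220, without linkers, to SRS's own helices, using 23 outgoing and 29 returning residues. The second, needed for partners that contact the stalk, uses 3019–3309 with a K3077C/A3250C disulfide in non-reducing buffer.

Measure affinity first by fitting fraction bound = Bmax × T/(Kd + T), where T is excess polymerized tubulin. Expect about 1 µM for the graft. Next, titrate fusion at constant partner concentration and plot red against green intensity. Check partner binding to bare and kinesin–SRS-coated filaments.

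Because the graft's conformation is inferred from affinity, confirm any preference with whole motor domain, comparing no nucleotide against ATP plus vanadate.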